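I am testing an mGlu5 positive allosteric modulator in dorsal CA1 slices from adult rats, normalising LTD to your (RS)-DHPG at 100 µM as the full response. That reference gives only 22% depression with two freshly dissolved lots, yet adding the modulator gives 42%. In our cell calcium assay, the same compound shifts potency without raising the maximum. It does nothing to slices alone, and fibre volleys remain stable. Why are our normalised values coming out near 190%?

Your reference is probably not a full response. The arithmetic is right, since 42/22 is about 190%, but 100 µM (RS)-DHPG gives only roughly half-maximal LTD in adult dorsal CA1, even though it nearly saturates receptor assays. A modulator that only increases potency could therefore double the depression. Less likely, the calcium maximum is capped by receptor reserve or dye saturation, hiding a gain in efficacy.

I would check this in the following order:

1. Run 10, 30, 100, 300 and 1,000 µM (RS)-DHPG with and without modulator, interleaving slices from each rat and fixing exposure at, say, ten minutes. Expect to need about 1 mM for a full response, but the plateau may vary between preparations, so check it at 3 mM. If the curves converge at the top, you have a potency shift. If DHPG alone plateaus lower, the modulator raises the maximum in tissue.
2. Selectivity at millimolar concentrations is uncertain, so check pH and fibre volleys, and confirm that combined mGlu1 and mGlu5 antagonists prevent the depression.
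3. Confirm that the difference persists at 50 to 60 minutes of washout. A lingering modulator could prolong acute depression, so extend the recording if responses are still recovering.
4. If the maximum really rises, check that MTEP during induction removes the enhancement, and repeat the cell assay at lower receptor expression or with an IP1 readout.

Two fresh lots, stable volleys and no effect alone argue against bad agonist or nonspecific suppression. Meanwhile, report depression as a percentage of each slice's baseline, giving the enhancement as 20 percentage points with a confidence interval across rats. Dividing by a small, noisy reference magnifies the error.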